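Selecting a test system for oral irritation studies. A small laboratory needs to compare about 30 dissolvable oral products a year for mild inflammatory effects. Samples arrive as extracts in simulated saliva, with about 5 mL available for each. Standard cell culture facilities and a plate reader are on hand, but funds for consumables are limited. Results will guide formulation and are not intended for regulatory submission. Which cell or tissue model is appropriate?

Use an immortalised oral keratinocyte line, such as OKF6/TERT-2 or TIGK, in 96-well monolayers, provided it passes the saliva check below. These lines are inexpensive to run, retain useful cytokine responses and avoid donor variation, which matters when comparing products tested months apart.

A workable routine is as follows:

- Bank a large batch of cells and use a fixed passage window. Seed about 10,000 to 15,000 per well and dose at 70 to 80% confluence.
- Test the simulated saliva alone first, at 1, 2.5, 5, 10 and 20% against medium. Even salt-only saliva at 5 to 20% can raise IL-8 enough to mask mild effects in primary oral keratinocytes while viability stays normal, though your line and recipe may differ. Use the highest proportion that leaves viability and baseline cytokines unchanged and preserves a clear TNF-alpha response, and keep it constant across wells.
- Apply four extract concentrations in triplicate for 24 hours, in three independent runs. At 100 µL per well, this uses under 1 mL of each sample.
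- Measure IL-8 in the supernatant and resazurin reduction in the same wells. Interpret cytokines only where viability exceeds about 80%. ELISA antibody pairs cost much less than precoated kits.
- Include medium alone, a matched saliva blank, TNF-alpha at 10 ng/mL and a benchmark product on every plate. Ranking against frozen aliquots of that benchmark controls for drift.

Check each extract's pH and osmolality after dilution, because acids and sweeteners can dominate the result. Omitting hydrocortisone during exposure helps reveal mild effects.

The main limitation is that monolayers lack a barrier and tend to overstate irritation, so treat the results as rankings. Reconstructed tissues such as EpiOral or SkinEthic HOE accept undiluted extracts and better reflect real exposure, but their cost makes them best reserved for two or three finalists a year. Freeze leftover extract for that purpose. If avoiding saliva background dilutes the products too far, request extracts in culture medium or test fewer products on tissues, preferably full-thickness. Their IL-8 tends to be less affected by saliva, but they still need blanks, since IL-6 can fall.

If licensing or serum-free medium is too expensive, the buccal carcinoma line TR146 is a robust substitute that grows in ordinary serum-containing medium, although its inflammatory responses may be less representative. Before adopting either line, confirm that it separates a product known to be mild from one known to irritate.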